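When at least one DNA polymerase extends a mismatched primer, the nucleotide concentration giving half the maximum single-turnover rate is over tenfold higher than the net Kd on a dideoxy version of that primer. This happens even though the rates fit a clean hyperbola and nucleotide release is about thirty times faster than extension. Those features usually justify reading the midpoint as the net Kd, the overall dissociation constant including conformational changes. Here, that reading likely understates affinity with the normal 3′-OH primer severalfold.

Tighter binding with the dideoxy primer likely explains about threefold of the gap, leaving four- to fivefold. A second, weakly bound nucleotide might speed incorporation, but this is unproven. The remainder could instead reflect differing assay conditions or misassigned fluorescence phases.

By default, call the rate midpoint Km. Report any ground-state or net Kd separately, and state which primer it describes.

If you need an affinity and have a fluorescent binding signal, run one equilibrium titration on a dideoxy version of your substrate. Match the label, buffer, free Mg2+ and temperature. Start at least fiftyfold below Km, correct for inner filtering, and continue until the corrected signal plateaus. If the midpoints agree within about twofold, treat Km as an approximate net Kd. If they differ, do not assume that either gives the affinity with a normal primer.

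To pursue a discrepancy, a workable approach is stopped-flow fluorescence with the normal primer. First see whether release outpaces extension, because slow release alone can separate Km from Kd. Then fit the traces together with product formation, adding steps only when simpler models fail. The resulting Kd depends on the model.

For T7 DNA polymerase, workable concentrations in both assays are 100 nM enzyme, 2 µM thioredoxin, 150 nM DNA and 12.5 mM Mg2+, plus 0.05 to 3 mM Mg-dTTP for stopped-flow.

The gap occurs when fluorescently labelled, exonuclease-deficient T7 DNA polymerase adds correct dTTP after a T:T mismatch. Its absence during misincorporation is unproven, so allow for a gap there and with other mismatches or polymerases. Binding can also be hard to measure: with this enzyme, most incorrect incoming nucleotides reportedly give no usable signal, and nonhydrolyzable dTpNpp is reportedly a poor alternative to a dideoxy primer.

If you cannot measure binding independently, report Km and make no affinity claim.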